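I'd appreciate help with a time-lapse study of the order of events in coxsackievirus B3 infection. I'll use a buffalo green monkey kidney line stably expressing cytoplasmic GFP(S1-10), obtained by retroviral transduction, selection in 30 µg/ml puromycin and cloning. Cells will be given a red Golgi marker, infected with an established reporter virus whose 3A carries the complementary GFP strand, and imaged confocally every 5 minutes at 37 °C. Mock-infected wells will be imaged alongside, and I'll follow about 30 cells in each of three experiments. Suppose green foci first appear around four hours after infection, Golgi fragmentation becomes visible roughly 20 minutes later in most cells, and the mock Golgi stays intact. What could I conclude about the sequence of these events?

A selected clone expressing GFP(S1-10) might support infection somewhat faster or slower than its parent. That could shift the four-hour onset, but you are comparing two events within each cell, and a change in overall pace is unlikely to reverse them. The 20-minute gap spans about four frames, and the intact mock Golgi argues against imaging damage. Split GFP also takes time to assemble and mature, so 3A is present before you see it, which strengthens the inferred order.

You can conclude that, in most of these cells, 3A accumulates in foci before the Golgi visibly fragments, with detectable foci appearing at about four hours and fragmentation roughly 20 minutes later.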